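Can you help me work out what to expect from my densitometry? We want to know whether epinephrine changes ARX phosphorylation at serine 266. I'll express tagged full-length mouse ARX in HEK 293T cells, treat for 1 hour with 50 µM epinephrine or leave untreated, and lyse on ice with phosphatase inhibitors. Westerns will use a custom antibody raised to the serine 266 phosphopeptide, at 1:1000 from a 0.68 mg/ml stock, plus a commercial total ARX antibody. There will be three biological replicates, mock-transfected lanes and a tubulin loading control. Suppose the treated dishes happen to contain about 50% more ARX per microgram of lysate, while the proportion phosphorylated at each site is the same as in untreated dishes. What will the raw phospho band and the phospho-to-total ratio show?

Let's put 100 units of ARX in the untreated lane and 150 in the treated lane. If, say, 20% carries phosphate at serine 266, we have 20 and 30 phosphorylated units. The amount rises by half while the fraction stays put.

What if our custom antibody also binds unphosphorylated ARX or another phosphosite? With occupancy unchanged at every site, each of those forms also rises by half. Any mixture of them therefore gives the same 1.5-fold increase, so even substantial cross-reactivity leaves this prediction alone. It would matter for claiming that a real experiment specifically measures serine 266, for which we'd want an S266A mutant and phosphatase-treated lysate.

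Next, could anything run out or saturate? Our antibody is at 0.68 µg/ml, about 4.5 nM, so 10 ml holds roughly 45 pmol. If a lane contains a rough 10 to 100 ng of ARX at about 60 kDa, that is only 0.2 to 2 pmol, with the phosphorylated share smaller still. Exhausting the antibody is unlikely. Strong overexpression can saturate detection, and a compressed total ARX signal would falsely raise the ratio. But we only need to span a 1.5-fold range, which is routine with unsaturated exposures, and a short lysate dilution series will confirm it.

So we expect the raw phospho band to be about 50% stronger in treated samples, and to remain so after normalising to tubulin. Total ARX rises by the same factor, making the treated phospho-to-total ratio 1.5 divided by 1.5, or about 1.0 relative to untreated. We'd read that as more ARX protein with no change in the proportion phosphorylated.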